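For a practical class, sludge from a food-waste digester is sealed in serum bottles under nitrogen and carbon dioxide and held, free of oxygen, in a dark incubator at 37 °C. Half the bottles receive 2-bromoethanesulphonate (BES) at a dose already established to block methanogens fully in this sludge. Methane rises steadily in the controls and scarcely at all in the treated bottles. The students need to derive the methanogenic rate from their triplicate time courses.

Subtract the mean BES slope from the mean control slope, and report the difference as methanogenesis.

To see why, let M be methanogenic production and B any background production. Control bottles accumulate methane at M + B. Treated bottles accumulate it at (1 − e)M + B + S, where e is the fraction inhibited and S is any additional production caused by BES. The difference is therefore eM − S.

The S term matters in oxygenated, illuminated water, where BES can stimulate methane formation, possibly through photosynthetic bacteria, and could mask inhibition. These bottles contain anoxic sludge kept in darkness, so that concern does not apply and S can be taken as zero. The established dose makes e effectively one, leaving:

M = control rate − BES rate

Convert each reading to total methane per bottle, fit a slope over the linear period for each bottle, and average within treatments. The standard error of the difference is the square root of the sum of the two squared standard errors. Divide both by the mass of volatile solids to give a specific rate and its uncertainty.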